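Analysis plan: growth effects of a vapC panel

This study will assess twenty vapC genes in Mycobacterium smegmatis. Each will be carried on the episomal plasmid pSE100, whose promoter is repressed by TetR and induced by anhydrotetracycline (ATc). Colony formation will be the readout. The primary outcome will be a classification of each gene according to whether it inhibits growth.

The customary analysis would compare growth with and without ATc and stop there. That rule misclassifies Rv3320c, which is negative on induction despite depressing M. smegmatis transformation by three or more orders of magnitude without TetR. Every gene will therefore have two endpoints.

The first will be relative yield in cells lacking TetR, using equal amounts of DNA:

R = construct colonies per microgram / empty-vector colonies per microgram.

Values of about 0.001 or less will count as positive. Values near 0.1 will not, since constructs can lose that much without being inhibitors. Each preparation must also transform TetR-containing cells adequately without ATc, or it will be remade.

The second endpoint will be growth inhibition of those TetR-containing transformants, spotted in tenfold dilutions across 0 to 50 ng/mL ATc.

Either positive endpoint will classify a gene as inhibitory, with the supporting assay named. Only genes negative on both will be reported as negative at the expression achieved.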